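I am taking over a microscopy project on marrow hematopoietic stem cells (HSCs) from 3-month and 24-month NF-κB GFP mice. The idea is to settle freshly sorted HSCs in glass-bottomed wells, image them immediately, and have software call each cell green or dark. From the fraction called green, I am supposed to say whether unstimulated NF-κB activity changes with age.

What will that fraction represent? A cell must first pass the HSC sort and then exceed my brightness cutoff, so the microscope inherits both restrictions of a cytometry percentage. By flow, one NF-κB GFP line shows a shrinking positive fraction of HSCs with age, while endogenous readouts obtained separately point upward. Faint chronic signaling might escape detection, or old HSCs might silence the transgene. I cannot assume that a camera gets around the disagreement.

I therefore need fresh material for more than pictures. I will stain HSCs for surface IL-6R and TLR4, fix stem and progenitor (LSK) cells for phospho-p65, and reserve part of each total HSC sort for several NF-κB target transcripts, including Il6. I will judge the pattern across them, since each is a proxy. If the transcripts and the green fraction move oppositely with age, the images cannot carry the conclusion alone.

Inducing GFP in cultured LSK cells and replating green and dark HSCs would tell me about the reporter, without settling why old wells might look darker. My answer about age will come from the combined endogenous data.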